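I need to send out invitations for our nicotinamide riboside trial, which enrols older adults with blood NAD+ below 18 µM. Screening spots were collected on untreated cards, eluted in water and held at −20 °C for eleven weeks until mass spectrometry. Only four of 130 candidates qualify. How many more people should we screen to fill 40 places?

Normally you would divide the remaining places by the eligible fraction, but your screening may have rejected people who qualify. Cards lose NAD+, whereas frozen water eluates can gain it, sometimes more than doubling. Someone below 18 µM could thus read comfortably above it. The gain is too variable to divide out, and its size in deficient people is unknown.

Rescreen first. Use guanidinium-coated cards, or bring fresh eluates to 67% acetonitrile before storage. Check values near your cutoff against paired, immediately extracted blood, then calculate recruitment from the new eligible fraction.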